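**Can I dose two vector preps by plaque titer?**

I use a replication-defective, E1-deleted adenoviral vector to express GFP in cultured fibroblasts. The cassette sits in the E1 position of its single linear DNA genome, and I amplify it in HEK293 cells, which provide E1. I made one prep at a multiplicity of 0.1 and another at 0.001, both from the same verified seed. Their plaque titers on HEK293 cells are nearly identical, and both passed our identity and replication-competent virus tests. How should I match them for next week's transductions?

**Best answer**

Your cassette is on the same DNA molecule as the genes the vector needs to grow, and that makes plaque titer a reasonable basis for dosing.

There is a situation in which complementing cells make titers deceptive. It involves a segmented genome, with the useful sequence on a separate segment whose protein the cells already supply. Particles that omit that segment can still grow and form plaques. At very low multiplicity, there is little co-infection to put it back, so those particles can build up while the titer looks normal.

Your vector has no separate piece to omit. HEK293 cells supply E1, but the polymerase and capsid genes must arrive on the vector genome, and GFP arrives with them. Rearrangements can occur in any vector, but those are a matter for the routine quality tests you have already passed.

Go ahead in the ordinary way.

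1. Thaw one aliquot of each prep, choosing aliquots with the same storage history.
2. Titer them side by side on HEK293 cells, with replicate wells and the same counting day. Plaque assays can vary by 40–50%, so do not read much into a small difference.
3. Calculate plaque-forming units per mL as plaques ÷ (mL plated × dilution fraction), and average the replicates.
4. Count the fibroblasts in a spare well on the day of transduction.
5. Calculate the volume to add as cell number × desired multiplicity ÷ titer.
6. Keep the total volume and exposure time equal, include an untransduced well, and read GFP at your usual time.

If these fibroblasts are new to you, try a short dose series first, since cell types differ in how readily they take up the vector. You do not need to remake the 0.001 prep or apply a correction because of its lower starting multiplicity.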